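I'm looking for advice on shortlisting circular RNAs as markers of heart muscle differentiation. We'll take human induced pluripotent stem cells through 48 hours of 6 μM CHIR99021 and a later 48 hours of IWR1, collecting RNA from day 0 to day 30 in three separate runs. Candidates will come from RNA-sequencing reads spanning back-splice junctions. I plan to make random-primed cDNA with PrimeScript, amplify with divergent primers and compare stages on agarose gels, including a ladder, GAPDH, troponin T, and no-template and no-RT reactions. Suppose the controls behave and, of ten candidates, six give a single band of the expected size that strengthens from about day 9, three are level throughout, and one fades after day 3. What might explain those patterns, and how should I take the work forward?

The six rising bands coincide with cardiomyocyte emergence, probably reflecting increased host-gene transcription or back-splicing. The three level candidates look constitutive, while the fading one may track pluripotency or early mesoderm.

Divergent primers can misprime, but an unrelated product would rarely give a single band of exactly the size predicted from junction reads, let alone for ten candidates. With clean controls, that is no reason to doubt the shortlist.

Take the six forward, keeping the fading one as a possible early-stage marker. Confirm junctions by Sanger sequencing and circularity by RNase R resistance, then run qPCR across all three differentiations, prioritising those that best track troponin T.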